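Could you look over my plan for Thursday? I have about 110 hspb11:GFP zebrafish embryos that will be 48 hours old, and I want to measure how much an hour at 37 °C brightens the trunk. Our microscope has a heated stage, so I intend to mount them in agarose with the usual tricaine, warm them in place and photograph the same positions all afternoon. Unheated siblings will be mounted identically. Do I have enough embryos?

You have enough, but postpone the mounting until readout. Warming seems to switch this reporter on by making muscle hyperactive. Standard tricaine suppresses that activity, and even if present only during heating, it would leave your heated fish as dim as their siblings.

1. Make four groups of about 27: heated and unheated in plain medium, and heated and unheated in about 640 μM tricaine.
2. Give the heated groups their hour at 37 °C in wells with room to move. Check that the unanesthetized fish twitch more when warmed.
3. Rinse all groups and leave them at rearing temperature for 4–5 hours.
4. Now anesthetize them, mount them on their sides and measure trunk fluorescence at fixed settings.
5. Divide the heated mean by the unheated mean within each anesthetic condition.

The plain-medium ratio is your answer and should exceed one. A tricaine ratio near one supports dependence on activity. That explanation rests on a single line, anesthetic and heating regimen, so confirm it with an independent means of paralysis before claiming a mechanism.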